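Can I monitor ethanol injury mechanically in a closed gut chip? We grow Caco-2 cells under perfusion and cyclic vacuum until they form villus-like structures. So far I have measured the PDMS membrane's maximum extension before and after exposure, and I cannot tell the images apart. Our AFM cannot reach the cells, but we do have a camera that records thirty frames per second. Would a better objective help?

It probably would not, because maximum extension is set almost entirely by the PDMS. Use your camera to measure how quickly the membrane comes back. Mature epithelium can contribute substantial damping with very little stiffness, so a chip that recovers in around 0.7 s bare may take around a second with healthy tissue.

After confirming that strain scales linearly with pressure, hold roughly 10% until steady, release suddenly and film for five seconds or longer. Turn landmark spacing into strain and fit the portion after any instant snap to ε(t) = ε_rest + A·exp(−t/τ_c). Collect this retardation time repeatedly before and during exposure, including untreated controls.

Then get the number that makes the others interpretable. Trypsinize for about an hour, verify that the membrane is bare and repeat with exactly the same pneumatics. Injury should move τ_c toward this baseline.

Experience differs among labs, so check that your intact-to-bare gap exceeds release and chip variability, and compare with junction images. If there is no gap, look for immature tissue or sluggish venting.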